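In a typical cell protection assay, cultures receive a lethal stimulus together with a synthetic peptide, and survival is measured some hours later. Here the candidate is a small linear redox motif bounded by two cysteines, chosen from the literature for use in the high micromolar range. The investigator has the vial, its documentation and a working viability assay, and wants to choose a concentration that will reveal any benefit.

Each survival reading reflects a balance between death prevented and death caused by the added molecule. That molecule includes its end groups. Inside a protein, a motif's ends are joined in amide bonds, which acetylation and amidation imitate. Leaving them free places an amine beside one terminal cysteine and a carboxylate beside the other. Identical residues can thus protect when capped and severely harm cells when uncapped.

It follows that a literature dose is a useful guide only if the ends match. Confirm them in the published methods and on the certificate, where Ac- and -NH2 signify caps and H- and -OH signify none. Use capped material, and presume that high doses of the free form will lower survival.

It also follows that harm must be measured separately, especially since evidence on its size and cause is scant. Under the assay's own conditions, apply about 10–600 μM peptide without the stimulus. Compute 100 × (treated − blank)/(untreated − blank), and retain concentrations scoring at least roughly 90%. Test protection there with reduced peptide and matched reductant controls, following both ATP and membrane integrity.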